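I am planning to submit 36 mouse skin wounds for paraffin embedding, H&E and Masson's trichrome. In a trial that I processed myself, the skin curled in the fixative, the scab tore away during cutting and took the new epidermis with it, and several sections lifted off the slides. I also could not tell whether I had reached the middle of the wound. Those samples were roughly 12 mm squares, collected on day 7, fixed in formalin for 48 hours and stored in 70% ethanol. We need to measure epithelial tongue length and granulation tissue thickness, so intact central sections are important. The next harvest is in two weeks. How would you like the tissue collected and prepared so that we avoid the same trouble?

Please send the wounds fixed flat, with the scabs left on and the centres marked.

1. Photograph each wound with a ruler, then excise it with about 4 mm of surrounding skin. Include the underlying fascia to keep the wound bed intact.
2. Spread it dermis down on filter paper without stretching, and close it gently between formalin-soaked sponges in a cassette to prevent curling.
3. Fix for 24 hours at room temperature in 20 volumes of 10% neutral buffered formalin.
4. Bisect with a fresh blade from the dermal side, about 0.5 mm off centre so that trimming brings us to the middle. Always use the same body axis, and ink the larger half.
5. Send both halves in 70% ethanol within a few days, labelled in pencil, for embedding cut face down.

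Tearing usually comes from a dry, brittle scab, so we would soak the faced block on wet ice and cut at 5 µm, with the scab meeting the blade last. Charged slides, drained well, dried overnight at 37°C and baked for an hour at 60°C, should stop the lifting. Request levels 100 µm apart, since the one with the widest wound is closest to the centre.

Send two spare wounds ahead if you can. If sections still lift during trichrome, we can use Bouin's overnight at room temperature instead of heating it.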